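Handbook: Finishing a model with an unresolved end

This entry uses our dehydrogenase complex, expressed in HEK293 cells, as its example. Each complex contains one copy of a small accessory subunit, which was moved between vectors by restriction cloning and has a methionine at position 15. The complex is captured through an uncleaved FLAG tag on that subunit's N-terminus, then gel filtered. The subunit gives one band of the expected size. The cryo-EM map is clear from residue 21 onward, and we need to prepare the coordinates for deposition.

Missing N-terminal density calls for a construct investigation when an untagged subunit is recovered through a tagged partner. In that arrangement, leftover cloning bases may shift initiation to an internal methionine, and the shortened chain can travel unnoticed into the final sample.

Here, capture uses the accessory subunit's own N-terminal tag. A chain starting at Met15 would lack that tag, and with only one copy per complex it could not accompany a tagged copy onto the resin. Purification has selected for the terminus, and the single band agrees. Proceed with ordinary modeling, without recloning or making a deletion control.

1. Inspect the sharpened and unsharpened maps near residue 21. Sharpening can break up weak density from a partly ordered segment, so the unsharpened map may show a little more of the chain.
2. Establish the sequence register from bulky side chains in the well-resolved region. This ensures that the first visible residue is numbered correctly.
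3. Build toward the terminus only as far as the density supports. Coordinates placed beyond that point would imply positions that the experiment did not determine.
4. Refine the model, then check its geometry and local fit to the map. Pay particular attention to the first few modeled residues, because chain ends are easily overfitted.
5. Deposit the complete expressed sequence, including the tag, and list the tag and residues 1–20 as unmodeled. Users need to distinguish the sample's composition from the portion with coordinates.
6. Describe the segment as unresolved and probably mobile in this construct. State where the tag sits, because it could influence how ordered the terminus is, and the map does not establish how the untagged protein behaves.

Once the usual validation report is satisfactory, submit the coordinates with the map and half maps.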